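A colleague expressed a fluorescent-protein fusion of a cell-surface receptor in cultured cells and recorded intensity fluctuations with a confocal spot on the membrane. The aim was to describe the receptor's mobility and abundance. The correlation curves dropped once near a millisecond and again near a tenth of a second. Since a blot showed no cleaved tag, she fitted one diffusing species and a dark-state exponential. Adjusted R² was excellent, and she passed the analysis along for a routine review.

The millisecond decay needs testing before it can be called a dark state. It is too quick for lateral membrane diffusion, but a 10 nm membrane occupies very little of a focus roughly 2 µm long. Intact receptor on membranes inside the cell is also seen, and a clean blot does not exclude it. Her fit would exaggerate the dark fraction and credit any such receptor to the surface.

She should refit with:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

N is the apparent particle number, f the fast amplitude share, T the dark fraction, and G∞ the offset. She should fix the axial-to-lateral ratio s by calibration and start τT at 5–10 µs, holding it well under τfast. Each time converts through D = w₀²/(4τD), with w₀ the lateral radius.

Before processing everything, I recommend these checks on a few cells:

1. Most importantly, record again with the pinhole twice as wide. Diffusion takes longer across a larger volume, whereas blinking barely changes. An unchanged fast time would vindicate her reading.
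2. Compare weighted residuals from both models. Adjusted R² can favor the wrong one.
3. Refocus toward the cytoplasm. An internal pool raises f while both coefficients hold steady.
4. If feasible, label with a membrane-impermeant dye, which should remove most of the fast component.
5. Blot cytosolic and membrane fractions separately. Full-length protein only in the membrane fraction, without free tag, points to internal membranes.

If the checks agree, she should report "fast intracellular diffusion." Vesicles are only a proposed carrier, and f counts molecules only if both species are equally bright. Support for this interpretation comes from a narrow range of transiently expressed receptors, so her own controls matter.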